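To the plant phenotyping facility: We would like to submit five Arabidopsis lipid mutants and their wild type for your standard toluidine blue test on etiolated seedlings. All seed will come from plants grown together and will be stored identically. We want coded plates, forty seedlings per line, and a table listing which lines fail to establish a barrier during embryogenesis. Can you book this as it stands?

Differences in seed history would be the usual concern, but shared growth and storage take care of that. What stops us is that the table describes an earlier period than the test samples. An endpoint gathers up every failure along the way, without showing when each occurred. In this case, seedlings can admit dye despite having stained normally as embryos, possibly because fast growth overtaxes a weak cuticle. Your list could thus include lines whose embryonic barrier works.

Please send flowering plants as well. We will tag open flowers and stain a wild-type age series to find when embryos fill the seed, remain undried and largely exclude dye. A continuous-looking cuticle is no guide, as permeability only starts to drop around mid torpedo. We will then dissect stage-matched embryos from every line, immerse intact ones for one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. Those scores should fill your table, with the seedling results in a supporting column.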